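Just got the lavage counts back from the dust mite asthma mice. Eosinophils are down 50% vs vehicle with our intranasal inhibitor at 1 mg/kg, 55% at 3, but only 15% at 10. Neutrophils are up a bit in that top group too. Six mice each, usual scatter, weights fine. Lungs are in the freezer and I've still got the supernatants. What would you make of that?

My best bet is that the inhibitor works, plateauing by 1 to 3 mg/kg, and that the top dose is irritating the airways enough to mask the benefit. The neutrophils are the clue. At 10 mg/kg in 40 to 50 µL you are instilling around 4 to 5 mg/mL, where precipitation or a pH shift could cause local inflammation without affecting weight.

Endotoxin in the compound comes next, since it would also scale with dose. The third possibility is real pharmacology, either an off-target effect or a shift towards a Th17 response, although that shift alone should leave eosinophils low. With six mice, 15% versus 55% could also be partly noise, so look at the individual animals and use absolute counts.

The quickest check is to make up the top dose exactly as before, measure its pH against vehicle, and look for crystals under the microscope, both neat and after dilution into warm PBS. Run an endotoxin test on it too.

Then use the supernatants for total protein or albumin, CXCL1, IL-5, IL-13 and IL-17A. Raised protein and CXCL1 at the top dose would support irritation, especially if IL-5 and IL-13 remain suppressed. Raised IL-17A without leakage would favour an immune shift. I would skip LDH if the samples were frozen, as it loses activity. The lungs can provide the same cytokines by qPCR if lavage levels are too low, but save a piece for drug levels, since precipitation may have reduced delivery.

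Next time, run 0.3, 1, 3 and 10 mg/kg with eight to ten mice each, and add top dose and vehicle groups without dust mite. Neutrophils with compound alone would show that the preparation is inflammatory by itself. Correct the pH or solubility if either is off, or change batch if it contains endotoxin. If a clean solution still does it, cap the dose at 3 mg/kg, which already seems to give the full effect.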